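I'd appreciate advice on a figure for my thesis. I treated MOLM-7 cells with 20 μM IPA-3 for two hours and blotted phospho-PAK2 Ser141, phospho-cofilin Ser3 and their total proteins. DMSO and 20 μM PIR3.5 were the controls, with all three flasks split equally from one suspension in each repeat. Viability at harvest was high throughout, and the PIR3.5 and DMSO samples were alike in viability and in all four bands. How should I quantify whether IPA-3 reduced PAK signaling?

Go ahead with the standard comparison against both controls. PIR3.5 causes trouble when it has substantial toxicity of its own, as can happen over two days in HL-60, and it then cannot stand in for IPA-3's side effects. Your PIR3.5 samples behaved like DMSO in the very line, dose and interval you are reporting, so it is a usable control.

1. Measure the bands on unsaturated exposures and subtract local background.
2. Divide each phosphoprotein signal by its corresponding total protein. Two hours is a suitable time, because it precedes the loss of total PAK that accompanies death.
3. Express each ratio relative to DMSO from the same repeat, and plot the individual repeats for all three treatments.
4. Compare the log ratios for IPA-3 and PIR3.5, paired by repeat, and give the fold change with a confidence interval.

If both ratios fall only with IPA-3, you can write that it reduced PAK signaling under these conditions while its inactive isomer did not. Your existing samples are enough for that claim.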